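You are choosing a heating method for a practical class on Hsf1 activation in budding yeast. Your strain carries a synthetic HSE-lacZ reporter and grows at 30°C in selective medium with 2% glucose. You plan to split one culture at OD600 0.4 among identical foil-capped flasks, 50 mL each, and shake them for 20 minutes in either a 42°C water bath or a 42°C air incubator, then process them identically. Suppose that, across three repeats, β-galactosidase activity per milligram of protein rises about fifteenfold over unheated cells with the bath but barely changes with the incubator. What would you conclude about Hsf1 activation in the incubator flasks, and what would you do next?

A twenty-minute heat shock assumes that the cells reach the stated temperature early in those twenty minutes. A shaken flask in water does so within a few minutes, but air transfers heat far less effectively. My 50 mL of medium plus its glass needs roughly 300 joules per degree, and moving air might supply 0.2 to 0.3 watts per degree of difference. That gives a time constant of around twenty minutes, so the culture might only reach 37 or 38°C as I take it out.

The incubator cells would then have spent most of the treatment mildly warm. Hsf1 could be switching on near the end, with too little time for transcription and translation to yield much β-galactosidase. A flat enzyme reading therefore cannot tell me that Hsf1 stayed off. Adaptation to gradual warming is conceivable, but I have no grounds to invoke it while the heat doses probably differ so much.

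Could heat have damaged the reporter or blocked its translation? That should affect the bath cells more, and they gave fifteenfold induction. Glucose depletion is implausible at this density over twenty minutes, and the foil limits evaporative cooling. The shared culture and identical processing argue against differences in the cells or assay, while three repeats make a handling accident unlikely, although they would faithfully reproduce a heating lag.

For a class, I need a prompt, reproducible temperature step, and I already have a method that delivers a strong signal.

I conclude that the incubator cultures very probably warmed too slowly to produce much reporter, leaving weak or late Hsf1 activation unresolved. I will use the shaking 42°C water bath for the practical. Because the lag is estimated, I will log the liquid temperature in a matching dummy flask in each device before teaching that explanation.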